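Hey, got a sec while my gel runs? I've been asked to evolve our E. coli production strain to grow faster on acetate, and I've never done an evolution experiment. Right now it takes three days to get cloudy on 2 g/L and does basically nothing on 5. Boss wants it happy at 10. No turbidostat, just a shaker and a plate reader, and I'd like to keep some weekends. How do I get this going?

Use serial transfer in flasks. Freeze the ancestor, then start four to six lines in minimal medium with 2 g/L acetate and 100 mM MOPS at pH 7, since consuming acetate raises pH. Check whether your boss means acetate or its sodium salt.

Transfer while they're still growing, around OD 0.3 to 0.5, initially diluting 1:20. Aim for Monday, Wednesday and Friday, diluting harder for weekends and as they improve. Add 1 g/L whenever they regrow within two days twice running, keeping the previous concentration as backup. Freeze stocks and streak for contamination weekly.

Allow three to six months. If they stall, hold the concentration longer or try UV mutagenesis. Aspartate at 0.9 g/L also gets some strains started on acetate. If you try it, check that growth beats an aspartate-only flask, and wean them off later. Compare colonies with the ancestor in the plate reader monthly, and check production too, because faster growers often lose it.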